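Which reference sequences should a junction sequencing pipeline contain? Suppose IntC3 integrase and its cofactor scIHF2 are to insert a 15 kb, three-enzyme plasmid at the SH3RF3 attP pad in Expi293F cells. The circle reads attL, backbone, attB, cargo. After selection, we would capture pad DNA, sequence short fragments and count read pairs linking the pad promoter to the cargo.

One crossover inserts an entire circle, opened at whichever site recombines. Opening at attB puts cargo beside the promoter. Opening at attL gives promoter, attP, backbone, attB, cargo, attL. Short fragments cannot bridge that backbone, so promoter–cargo counts omit every attL insertion.

For an 11 kb antibody donor in this system, whole-plasmid attL insertions make up most selected, targeted clones. If that carries over to your design, you would miss the majority.

Therefore, align pool reads against both maps and a backbone-free one, then verify junctions, internal order and copy number clone by clone.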